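A nucleus stained for Foxl2 but not Sox9 usually gets scored as an ovarian granulosa cell. In sex-reversing fetal mouse gonads, however, a distinct supporting-like population can stain identically and pad the tally.

The dye QUMA-1 also overreports. Although selective for four-stranded RNA in human cells, it lights up DNA in fixed malaria parasites. Each identifier meets something that its original validation missed.

**Worked case**

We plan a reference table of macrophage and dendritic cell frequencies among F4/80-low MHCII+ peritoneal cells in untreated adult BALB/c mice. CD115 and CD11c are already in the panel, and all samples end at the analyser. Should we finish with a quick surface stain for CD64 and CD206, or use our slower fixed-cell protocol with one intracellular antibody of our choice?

Either panel leans on a lineage marker, and wherever such a marker is shared, the favoured category absorbs outsiders. CD115 is our Foxl2 or QUMA-1, and dendritic cells are what it additionally captures. Unless another stain exposes them, the table will overstate macrophages.

Choose the fixed-cell protocol, with RELMα as the antibody. The CD115+ CD11c+ subset holds both monocyte-derived macrophages and apparent conventional dendritic cells, and it happens that CD64 does not separate them and CD206 only partly does. Permeabilise after surface staining, and define positivity with a fluorescence-minus-one sample. CD115+ CD11c− cells provide an internal positive control. Tabulate RELMα+ double positives with the macrophages, and RELMα− double positives with the dendritic cells.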